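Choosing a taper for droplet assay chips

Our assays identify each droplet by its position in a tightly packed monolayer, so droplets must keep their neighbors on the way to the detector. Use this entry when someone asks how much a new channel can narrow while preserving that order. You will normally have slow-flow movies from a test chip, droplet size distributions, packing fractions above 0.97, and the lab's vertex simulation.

1. Measure junction center separation where contacts begin collapsing rapidly. About one junction width may still be flat, even without adhesion, so assuming junctions must touch permits too much narrowing.
2. Repeat at other frame rates and flow rates, because that rough size comes from one emulsion system.
3. Tune the simulation's cutoff to match the observed elongation at yield, then compare it with step 1, because fitted cutoffs are model dependent. Below roughly 0.995 packing, simulations become unreliable, so use images alone.
4. Choose a taper that keeps separations above the calibrated threshold, since exchanges begin there.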